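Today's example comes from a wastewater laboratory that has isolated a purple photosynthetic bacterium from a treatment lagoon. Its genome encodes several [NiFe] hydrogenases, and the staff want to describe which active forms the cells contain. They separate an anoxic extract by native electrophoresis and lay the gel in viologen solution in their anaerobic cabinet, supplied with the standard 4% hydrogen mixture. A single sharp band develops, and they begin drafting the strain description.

Staining in the cabinet is customary, but it offers these enzymes only about 30 µM hydrogen, against 800 µM under pure gas. Some forms may colour readily while another, even a major one, shows nothing. For a full description, you should close the gel in a gas-tight jar with anoxic 1 mM benzyl viologen, flush with 100% H2 where it can vent safely, and maintain that atmosphere until the band count stops rising. We know this from one cyanobacterial enzyme, so check your own organism against an otherwise identical gel left in cabinet gas.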